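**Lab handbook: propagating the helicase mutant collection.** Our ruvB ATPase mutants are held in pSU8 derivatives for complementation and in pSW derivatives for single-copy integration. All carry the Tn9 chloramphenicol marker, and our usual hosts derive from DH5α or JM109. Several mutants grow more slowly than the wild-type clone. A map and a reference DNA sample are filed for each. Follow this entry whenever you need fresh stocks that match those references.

The most important choice is the antibiotic dose on the first plate. With burdensome inserts, the usual 25 to 40 µg/ml can select for host IS10 inserted between the cat promoter and coding sequence, where it probably increases resistance. Checking only the cloned gene will miss it.

1. **Use about 10 µg/ml chloramphenicol in all plates and broth, starting at transformation.** Milder selection reduces the advantage of the insertion. Confirm that untransformed host is suppressed, and raise the dose only enough to achieve that.

2. **Keep passages few and save the reference DNA.** Repeated growth gives altered plasmids time to take over. Consider a verified IS10-free host, since a listed genotype cannot exclude the element.

3. **Separate backbone from insert by digestion, and size both.** Choose enzymes that do not cut IS10, so that it appears as a single shift. An affected backbone gains 1.3 kb while the insert is unchanged. Both backbone sizes together indicate a mixture. Look for deletions as well.

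4. **Amplify and sequence across the cat promoter.** Size alone does not identify the extra DNA. Look for IS10 about 50 bp before the start codon, flanked by a 9 bp duplication. Screen every integrant by this PCR, because a majority may be affected even under mild selection.

5. **Test the dose for your construct.** The recommendation rests on limited evidence and may not extend to other inserts or cat cassettes. Grow parallel cultures at 10 and 40 µg/ml, diluting 1:1000 daily for six days. Compare daily minipreps with the reference DNA and a stable control plasmid.

6. **Replace affected stocks from an unaffected clone at the low dose.** Reducing the antibiotic afterwards will not remove an existing insertion.

7. **Check each mutant separately.** One amino acid change can make a stable construct susceptible.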